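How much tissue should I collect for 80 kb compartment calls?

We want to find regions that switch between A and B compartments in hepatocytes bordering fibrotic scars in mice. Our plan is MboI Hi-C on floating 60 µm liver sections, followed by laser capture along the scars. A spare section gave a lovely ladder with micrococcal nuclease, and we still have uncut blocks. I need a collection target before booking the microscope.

The natural first move is to convert resolution into a cell count and start collecting. At 60 µm, however, MboI will digest poorly, and uncut chromatin contributes DNA without the ligation junctions your compartment calls need. Your ladder cannot rule this out, since micrococcal nuclease digests sections too thick for MboI.

Recut at 8–10 µm. Liver fixed in 1% paraformaldehyde for 4 h at 17°C holds together at that thickness, even during the hour in 1.2% SDS at 65°C that you should use before Triton quenching and digestion. The thickness limit has a narrow basis, so try a thickness series on your scarred tissue. On a gel, MboI should produce a shortened smear, and ligation should restore a sharp, high band.

Then set your target. For 80 kb, budget roughly 750 diploid equivalents per sample, which is 4.5 ng of DNA at 6 pg each. Thin sections contain partial nuclei, so allow two profiles per equivalent and capture about 1,500 profiles, both beside the scars and in your comparison region.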